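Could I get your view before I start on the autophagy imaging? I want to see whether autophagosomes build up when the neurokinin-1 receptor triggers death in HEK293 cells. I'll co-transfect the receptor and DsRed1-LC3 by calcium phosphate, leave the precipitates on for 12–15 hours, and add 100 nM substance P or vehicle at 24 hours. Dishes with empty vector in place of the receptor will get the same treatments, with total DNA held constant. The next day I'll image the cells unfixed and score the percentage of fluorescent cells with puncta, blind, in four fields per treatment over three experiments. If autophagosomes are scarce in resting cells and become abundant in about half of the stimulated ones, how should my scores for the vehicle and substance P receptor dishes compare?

I first want to know whether a red dot has to be an autophagosome. Any overexpressed LC3 fusion can aggregate, although with a monomeric tag at modest expression that is usually a manageable background. DsRed1 is much more troublesome. It is an obligate tetramer with a strong tendency to aggregate, and its fusions readily form bright cytoplasmic clumps without any autophagy. Calcium phosphate delivers many plasmid copies per cell, and these cells will have had about two days to accumulate protein. Because DsRed1 matures slowly, the cells bright enough to score will also tend to be the highest expressers.

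How much would that matter? The score asks only whether a cell has puncta, so a cell with aggregates is already positive and cannot register new autophagosomes. If, purely for illustration, 70% have aggregates and half of all cells respond, the score moves from 70% to 85%, instead of from nearly zero to 50%. I think a background large enough to blur the result is likely with this tag. Empty-vector dishes would reveal it, but could not restore the lost range.

I also wonder about the precipitates, since calcium phosphate can itself induce LC3 puncta. However, imaging comes more than a day after their removal, and I am taking resting autophagosomes to be scarce, so that is a minor concern here.

I therefore expect many punctate cells in both the vehicle and substance P receptor dishes, with a much smaller gap than the biology warrants and possibly no clear difference. Empty-vector dishes should be punctate too. I would switch to monomeric EGFP-LC3 or mCherry-LC3 at low expression, or stain endogenous LC3, and count puncta per cell. A matching G120A mutant, which cannot be lipidated, would expose remaining aggregates, and an LC3-II blot would independently check the build-up.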